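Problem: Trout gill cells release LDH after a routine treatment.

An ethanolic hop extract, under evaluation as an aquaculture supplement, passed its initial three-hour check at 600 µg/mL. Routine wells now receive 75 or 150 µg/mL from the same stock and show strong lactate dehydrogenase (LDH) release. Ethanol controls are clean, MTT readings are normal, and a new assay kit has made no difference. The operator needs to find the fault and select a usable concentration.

The concentration that passed is higher than those that leak, and the routine doses were never cleared themselves. Both readings may be correct. Hydrophobic material can fall out of aqueous medium at high doses, leaving cells less exposed than they are in weaker mixtures. Leakage then rises and falls across the dose range. This explanation is plausible but unproven, so check it with your own material.

First, map the whole response in one run. Halve from 600 to about 9 µg/mL, which covers both routine doses and reaches eightfold below them. Make each dilution in ethanol and transfer the same volume into medium. Include vehicle wells and fully lysed wells.

Next, prepare matching mixtures without cells. Measure absorbance, at 370 nm for flavonoids, then centrifuge briefly at low speed and measure the supernatant. Compute 100 × (before − after) / before. Values that climb with concentration point to precipitation. Spinning out the solids does not make a high dose trustworthy.

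Sample LDH at every exposure time you use, because longer contact can push damage down to weaker doses. Express it as 100 × (treated − vehicle) / (lysed − vehicle). Run MTT on the same cells after washing, but let leakage decide, as recently injured cells can still reduce the dye.

Then make the decision from the bottom of the plotted curve. Find the first concentration above your limit, conventionally 10%, and use only tested concentrations beneath it. If 75 fails, 600 is excluded too. If the weakest fails, extend the series downward.

Also compare lysate with and without added extract. A reduced signal reveals assay suppression, which can imitate recovery. An unchanged signal does not approve doses that cells have never received.

Finally, when routine work resumes, assay medium from the experimental wells to confirm that the chosen dose leaves membranes intact.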